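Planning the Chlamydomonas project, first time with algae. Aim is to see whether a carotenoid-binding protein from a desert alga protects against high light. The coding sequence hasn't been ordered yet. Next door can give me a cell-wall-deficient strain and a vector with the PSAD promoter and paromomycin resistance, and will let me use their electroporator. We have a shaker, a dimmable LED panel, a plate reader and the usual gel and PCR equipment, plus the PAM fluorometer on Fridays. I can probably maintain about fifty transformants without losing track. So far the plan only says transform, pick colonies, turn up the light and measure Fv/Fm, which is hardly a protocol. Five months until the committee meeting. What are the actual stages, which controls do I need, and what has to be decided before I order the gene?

Settle localisation, pigment and detection before ordering. Check whether the protein is naturally secreted and whether Chlamydomonas makes its carotenoid, since some require ketocarotenoids. For chloroplast protection, I'd replace any native targeting sequence with the PSAD transit peptide, which your vector may lack. Codon-optimise, insert RBCS2 intron 1 roughly every 500 bases, and add a C-terminal HA tag. Ask for UVM4 or UVM11, which express transgenes better.

Spend month one on synthesis, cloning and finding a light dose that halves the parent's Fv/Fm. Start around 1,000 µmol photons/m²/s for an hour, checking that your panel gets there without heating the cultures.

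In month two, electroporate linearised construct and empty vector, recover overnight in dim light, and select on TAP with 10 µg/ml paromomycin. Spread gently, as wall-deficient cells burst.

In month three, PCR-screen about 96 colonies, keep up to forty positives, and find expressers by western, since many will be silent. Blot the best again after high light, in case expression falls under stress and hides any protection. Keep three to five, plus three empty-vector lines and the parent.

In month four, run three independent Friday experiments on log-phase cultures matched for chlorophyll. Measure Fv/Fm after 15 to 20 minutes of darkness, before stress, afterwards and during recovery. Include lincomycin (about 0.5 mg/ml) to separate protection from repair, and compare growth on minimal medium.

Leave month five for slippage and rechecking expression.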